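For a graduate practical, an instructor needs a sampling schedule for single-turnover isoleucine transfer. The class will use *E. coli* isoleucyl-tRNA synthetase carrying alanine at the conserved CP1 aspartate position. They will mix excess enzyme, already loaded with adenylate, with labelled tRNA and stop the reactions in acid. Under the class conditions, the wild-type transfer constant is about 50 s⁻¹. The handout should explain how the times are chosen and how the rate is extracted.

**1. Choose the planning rate.** Replacing this aspartate can slow transfer in a eukaryote-like bacterial orthologue, where a wild-type schedule may finish too soon. The class, however, is measuring a single turnover of the *E. coli* enzyme. In that protein the substitution leaves transfer essentially unchanged, and slowing appears only during repeated turnover. The wild-type value of 50 s⁻¹ is therefore the right starting point.

**2. Describe the reaction.** With adenylate already formed and enzyme in excess, each tRNA binds and reacts once. Acid releases the product for analysis, so the enzyme's own product release does not enter the measurement. If binding is rapid, uncharged tRNA, U, obeys

dU/dt = −kU.

**3. Obtain the signal.** Integration gives U = U₀exp(−kt). Every molecule lost from this pool becomes product, so with background y₀ and amplitude A,

y = y₀ + A(1 − exp(−kt)).

**4. Find the timescale.** Half the product has formed when exp(−kt) = 0.5. Thus t½ = 0.693/k, which is about 14 ms.

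**5. Distribute the samples.** After n half-lives, the completed fraction is 1 − 2⁻ⁿ. Choosing n = 0.25, 0.5, 1, 2 and 4 gives about 16%, 29%, 50%, 75% and 94%, which covers the rise well. The corresponding times are 3.5, 7, 14, 28 and 56 ms. The instructor should confirm that the instrument can reach the shortest one. A prequenched blank defines y₀, and a sample at about 550 ms defines the plateau.

**6. Extract and verify the constant.** Students fit all the points for y₀, A and k, and check that the curve levels off at the final sample. One group repeats the series with twice as much enzyme. Agreement between the rates supports the assumption of rapid binding, and the fitted k can then be reported as the transfer constant.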